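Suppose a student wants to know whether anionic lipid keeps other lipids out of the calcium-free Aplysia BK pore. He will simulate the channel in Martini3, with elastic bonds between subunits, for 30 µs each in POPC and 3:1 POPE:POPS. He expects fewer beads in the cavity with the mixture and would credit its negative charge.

**1. What would the expected result establish?**

It would show that the membranes differ while the pore holds water. This model stays hydrated, although the atomistic pore usually dewets. It admits mainly headgroups, totalling about half or less of the lipid seen when tails block the atomistic pore. With water excluded, entry climbs steeply and the membranes become nearly indistinguishable.

**2. How can he best approximate the dewetted state?**

He should duplicate each system, empty the cavity of water and apply a spherical flat-bottomed restraint to water beads. In GROMACS, he can start with a radius of −1.1 nm, placing the water reference coordinates at the centre of a pore-lining backbone ring. He then tunes radius and force constant to dry just the cavity. Identical backbone restraints in both copies hold the channel in place.

**3. What must the final design include?**

Testing charge requires pure POPE, since the mixture also replaces PC with PE. He should run all three membranes both wet and dry, with independent replicas, and draw a separate conclusion for each hydration state.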